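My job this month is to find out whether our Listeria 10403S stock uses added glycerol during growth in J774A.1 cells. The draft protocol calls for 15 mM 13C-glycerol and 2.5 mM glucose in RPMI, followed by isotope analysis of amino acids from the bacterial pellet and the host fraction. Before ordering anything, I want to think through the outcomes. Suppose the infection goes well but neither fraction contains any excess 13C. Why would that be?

A double blank is exactly what this medium gives. With 2.5 mM glucose beside the labelled glycerol, Listeria-infected J774A.1 cultures show no enrichment in host or bacterial amino acids. I couldn't put that down to an inability to use glycerol, because intracellular Listeria does use it when the medium has no glucose.

I can think of two explanations, both unproven. Glucose could stop the macrophages taking glycerol up, or glycerol could get in and be overwhelmed by unlabelled glucose carbon. All the blank itself would tell me is that little of my tracer ended up in protein. The bacteria could even be consuming unlabelled glycerol made by the host.

I see why the draft includes glucose: a little keeps these cells healthy for days, and replacing it entirely damages them. The withdrawal therefore has to be complete but short.

First, I'll grow the macrophages for three days in their usual medium with glucose.

Second, right before adding bacteria, I'll rinse off that medium and replace it with glucose-free RPMI containing 20 mM [U-13C3]glycerol. A companion flask will get unlabelled glycerol to provide a baseline.

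Third, I'll keep glucose out for the whole six hours until harvest. This is the step that matters most, so I'll check the inoculum, washes, serum and any replacement medium for it.

Fourth, I'll follow host viability during the incubation and at harvest. I can't assume the cells tolerate six hours just because the recipe runs that long.

Fifth, I'll separate bacteria from host material and analyse the two protein hydrolysates individually. This approach produces a clear signal, with something like 10% 13C excess in bacterial alanine and considerably less in the host's.

Taking glucose away may make glycerol more important than it is in fed cultures. I'll revise the protocol today and title the report "Glycerol use by Listeria in glucose-deprived J774A.1 cells".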